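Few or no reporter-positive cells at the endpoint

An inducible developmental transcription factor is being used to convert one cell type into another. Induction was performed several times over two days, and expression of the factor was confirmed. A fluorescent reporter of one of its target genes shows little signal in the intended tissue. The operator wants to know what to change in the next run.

The usual remedy is more induction, but if the factor normally acts briefly, repetition may be what removed the signal. In zebrafish muscle, one Etv2 heat shock yields strong ectopic kdrl:GFP, while four, 12 hours apart, yield practically none. Run one, two and four pulses with identical start and scoring times, plus equally treated controls lacking the inducible transgene. Keep the fewest pulses that work. Evidence beyond ubiquitous Etv2 is thin, so let this comparison decide. Also try several days of unbroken induction, with and without withdrawal, especially in human cultures, which can convert while ETV2 stays on.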